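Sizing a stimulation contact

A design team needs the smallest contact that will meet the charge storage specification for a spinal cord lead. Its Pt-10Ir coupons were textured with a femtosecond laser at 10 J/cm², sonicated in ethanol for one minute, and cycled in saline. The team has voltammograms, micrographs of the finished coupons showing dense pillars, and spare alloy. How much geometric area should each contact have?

These voltammograms arise from a surface shaped twice, first by the laser and then by cleaning. Lasing leaves loose nanoparticles that must go, but a minute of sonication can also snap 5–10 µm pieces off the pillars. They still look intact, although charge storage and capacitance have fallen. Sizing from these coupons risks an unnecessarily large contact.

Texture fresh coupons and clean them with a CO₂-snow jet at about 30° to the stage, trying it both during and after lasing. Snow gives similar stability and generally preserves more performance, though spraying afterward still removes fragments up to 2–4 µm. Image identical sites before and after spraying to find the mildest effective setting. Simultaneous spraying requires separate comparison coupons.

Give at least three coupons per condition, including uncleaned controls, 45 cycles in phosphate-buffered saline (50 mV/s, −0.6 to 0.8 V against Ag/AgCl). For surfaces that change little, calculate charge storage capacity, CSC = ∫|I|dt over one cycle / geometric area. Then contact area = specified charge storage / CSC. Implanted durability needs separate testing.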